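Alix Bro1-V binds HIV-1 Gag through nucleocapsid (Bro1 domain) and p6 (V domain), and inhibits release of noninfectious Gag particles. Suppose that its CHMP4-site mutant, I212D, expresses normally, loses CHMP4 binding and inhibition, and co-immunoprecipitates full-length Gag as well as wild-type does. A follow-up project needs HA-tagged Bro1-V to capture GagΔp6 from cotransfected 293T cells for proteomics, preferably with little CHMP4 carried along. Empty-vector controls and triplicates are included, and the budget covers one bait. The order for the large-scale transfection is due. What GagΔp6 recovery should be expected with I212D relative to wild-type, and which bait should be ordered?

Full-length Gag can reach the beads by two routes, through nucleocapsid bound to the Bro1 domain or through p6 bound to the V domain. I212D lies in the Bro1 domain and leaves the second route available. Equal co-immunoprecipitation of full-length Gag is therefore compatible with an intact nucleocapsid contact, but also with a weakened one masked by p6 binding, especially when both proteins are overexpressed and Gag multimerizes.

GagΔp6 has only the nucleocapsid route, so its recovery depends on the very contact that the existing result does not isolate. Normal expression argues against gross instability of the mutant, but does not establish that every binding surface works. Loss of inhibition is adequately explained by loss of CHMP4 binding and says little about nucleocapsid. The hydrophobic CHMP4 site need not overlap the largely electrostatic, RNA-assisted nucleocapsid contact, so retained binding is plausible, although it remains untested.

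Before lysis, Gag can also leave the cell in particles. Wild-type bait inhibits release and could retain more Gag for capture than the mutant does. Deleting p6 already impairs budding from 293T cells, however, so this difference should be smaller for GagΔp6 and is a weak basis for predicting yield.

At the mass spectrometer, the two possible drawbacks have unequal costs. Wild-type bait will probably bring CHMP4 and some of its partners, but their peptides can be identified, and their presence should not prevent identification of Gag. A mutant that captured little GagΔp6 would leave no complex to analyze. Empty-vector controls and triplicates would document that failure without rescuing it. Low CHMP4 is a preference, whereas Gag capture is the requirement, and only one bait can be bought with the order already due.

No numerical recovery ratio follows from these facts. I212D could match wild-type or recover much less, and equal recovery should not be assumed from the full-length result. The order should be for wild-type HA-Bro1-V, whose nucleocapsid binding is established, with CHMP4 and its known partners flagged in the analysis as possibly bait-derived.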